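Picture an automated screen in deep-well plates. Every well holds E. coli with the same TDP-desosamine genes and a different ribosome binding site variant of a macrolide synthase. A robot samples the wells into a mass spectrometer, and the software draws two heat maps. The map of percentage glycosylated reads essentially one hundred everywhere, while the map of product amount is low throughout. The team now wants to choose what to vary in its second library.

Most of us would try more synthase variants, since the sugar step looks perfect. But a percentage hides the size of its denominator. The sugar genes can themselves shrink polyketide production to a trickle, all of which gets glycosylated. Every well carries those genes, so no well can reveal the loss.

Give the plate some matched wells without them, in biological triplicate. Calibrate both compounds, correct for recovery and convert to moles. Now divide glycoside plus aglycone in the full strain by aglycone in its partner. A result near one supports more synthase work.

A result far below one tells you to change the host. Remove rmlC, wecDE and vioAB where present, since they siphon off the sugar precursor, and retain rmlA and rmlB, which make it. Titre may climb tenfold or more, so include extra dilutions. Afterwards, test more sugar gene copies and return to the synthase.

We do not know why output collapses, and the evidence comes from a narrow set of flask cultures. Check the deletions against their parent, and rank by absolute product.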